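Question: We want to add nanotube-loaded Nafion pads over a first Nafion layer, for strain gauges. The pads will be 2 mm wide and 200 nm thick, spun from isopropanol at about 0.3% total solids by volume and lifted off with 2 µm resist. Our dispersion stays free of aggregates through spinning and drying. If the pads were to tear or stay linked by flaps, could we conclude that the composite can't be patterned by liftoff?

Best answer: Clumped nanotubes are the obvious worry, but your material stays dispersed throughout. What I notice is a mask scaled to the residue of a coating that goes on almost entirely as solvent. For a drying liquid to split into compartments, the partitions probably have to stand clear while it is still mobile. Partitions uncovered too late end up draped in solid film.

Divide your final thickness by the solids fraction and you get close to 70 µm, against partitions of 2 µm. Flaps and tears could thus arise with no nanotubes present at all. You would be blaming the composite, and perhaps abandoning it, for something that the mask geometry might explain.

So no, you could conclude only that this particular process had failed. Give liftoff a fair trial with 15–20 µm of AZ 4620, approaching a hundred times your dry thickness. That approach can pattern a second, nanotube-loaded Nafion layer, although the support comes from a single laboratory and doesn't prove that thin resist fails. Spin briefly, 3–10 seconds at 750–1000 rpm, and cure in a convection oven at 120 °C for 20 minutes. Settle the stripping conditions on a coupon carrying both layers, measure the pads, and count those missing or linked. If links persist, put down less composite and stay with the thick resist.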